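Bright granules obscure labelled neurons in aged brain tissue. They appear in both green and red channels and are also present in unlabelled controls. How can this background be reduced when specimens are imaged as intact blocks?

This is almost certainly lipofuscin. In intact blocks, I would first separate it spectrally, because chemical quenchers penetrate unevenly. Record a channel containing no label, measure the granules' intensity ratio between channels in your unlabelled control, and subtract the scaled background image. Keep the settings identical and avoid saturation. For counting, simply reject objects with that ratio, taking care to retain labelled neurons that also contain granules.

If that is insufficient, there are three useful options:

- Try 1 to 10 mM copper sulphate in 50 mM ammonium acetate at pH 5, starting with a few hours to overnight on spare tissue. It can dim your label, so wash well in neutral buffer and cut the block open to check penetration.
- Move to a far-red label, where lipofuscin is usually weaker. With two-photon imaging, also compare excitation wavelengths for the best contrast.
- Before immunolabelling, photobleach under bright white LEDs at 4 °C for one to three days. This suits thin or cleared blocks, but also bleaches fluorescent proteins.

Sudan Black B and TrueBlack act mainly near the surface, so keep them for recovered sections. For future animals, a nuclear-localised reporter makes separation much easier because lipofuscin is cytoplasmic.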